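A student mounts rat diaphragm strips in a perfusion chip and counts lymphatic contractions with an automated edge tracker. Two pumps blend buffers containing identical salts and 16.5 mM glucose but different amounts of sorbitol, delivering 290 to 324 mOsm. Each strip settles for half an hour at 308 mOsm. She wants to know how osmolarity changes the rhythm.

**Does blending isolate osmolarity?**
No, because sorbitol dose changes too. Even at constant osmolarity, replacing glucose with sorbitol slows these vessels by a fifth to a half.

**What should she blend instead?**
She should use 1–33 mM mannitol with 16.5 mM glucose. High glucose can suppress contractions, so she first checks her levels against 5 mM, then validates mannitol against equally osmolar, non-suppressive glucose-only buffer.

**Can strips settle in the new blend?**
No. Mannitol preserves frequency reliably for only about 20 minutes, including baseline, so strips should settle in the glucose-only buffer.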